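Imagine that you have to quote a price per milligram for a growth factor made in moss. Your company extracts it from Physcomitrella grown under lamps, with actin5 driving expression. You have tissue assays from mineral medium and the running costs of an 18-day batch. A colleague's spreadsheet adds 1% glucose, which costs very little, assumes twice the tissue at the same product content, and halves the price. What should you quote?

Base your quote on sugar-free batches, because both spreadsheet assumptions are unsafe. Illuminated moss may grow no better on glucose, while its product content can fall roughly tenfold or more. Sucrose is no escape at this batch length either.

Your colleague may reply that sugar produces caulonema, just like auxin. It does, yet auxin tends to increase product and sugar depletes it. That knowledge has a slim base, so measure your own line: grow sugar-free triplicates to harvest with and without 10 µM 1-naphthaleneacetic acid. Divide batch cost by milligrams recovered, and price from the cheaper process.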